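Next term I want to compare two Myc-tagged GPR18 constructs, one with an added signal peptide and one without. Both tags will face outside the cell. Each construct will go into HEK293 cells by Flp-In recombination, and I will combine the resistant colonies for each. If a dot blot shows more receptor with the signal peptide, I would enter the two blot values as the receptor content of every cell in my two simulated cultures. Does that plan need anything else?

It needs a distribution for each culture. With or without a signal peptide, GPR18 in HEK293 Flp-In pools varies widely from cell to cell, and some cells have none detectable. Your inputs would invent receptor in those cells and understate it in the strongest expressers. There is no settled figure for the spread, so obtain one for each construct.

Stain both pools for Myc together with untransfected parental cells, which mark the detection threshold. Use permeabilised cells for total content, and chilled live cells if the simulation concerns the surface. Record intensities by flow cytometry.

Keep the average for any pool giving one tight positive peak. Improve detection for one that barely differs from the parental cells. Where the signal is broad or partly negative, try resampling as your first approach: deduct background, replace negative numbers with zero, and draw simulated cells from that list. Scale one pool to a mean of 1 and apply the same factor to the other, using identical staining and instrument settings. Run your comparison on those two populations.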